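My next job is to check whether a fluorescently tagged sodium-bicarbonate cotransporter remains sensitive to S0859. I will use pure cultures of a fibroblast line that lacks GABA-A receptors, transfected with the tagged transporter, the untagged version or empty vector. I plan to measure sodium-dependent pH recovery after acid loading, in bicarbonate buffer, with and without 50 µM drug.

The obvious thing is to compare recovery rates in drug and vehicle, and that works here. I would worry if my readout depended on GABA-A signalling, because this dose blocks those responses within minutes in mature hippocampal cultures. My dishes contain no GABA-A receptors at all, so that confound cannot arise and an agonist check would add nothing.

I will measure rates over the same pH range, subtract the matching empty-vector background, and compare fractional inhibition between the two constructs. I am going ahead as planned.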